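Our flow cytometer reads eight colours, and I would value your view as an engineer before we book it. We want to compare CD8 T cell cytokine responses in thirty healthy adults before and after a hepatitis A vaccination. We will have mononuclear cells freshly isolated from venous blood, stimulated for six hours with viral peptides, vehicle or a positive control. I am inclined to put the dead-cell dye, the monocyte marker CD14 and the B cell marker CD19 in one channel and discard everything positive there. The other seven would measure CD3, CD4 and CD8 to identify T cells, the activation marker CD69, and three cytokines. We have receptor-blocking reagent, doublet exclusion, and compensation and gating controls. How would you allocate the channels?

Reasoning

Sharing one detector works as long as I never need to tell its signals apart. Do I here? Dead cells, monocytes and B cells are all unwanted, and the question concerns only living CD8 T cells. Combining them loses nothing needed, and one exclusion channel, three lineage markers, CD69 and three cytokines add up to exactly eight.

Could that gate throw away real responders? CD8 T cells do not ordinarily express appreciable CD14 or CD19, and six hours with peptide should not change that. Some will stick to monocytes or B cells, but those pairs would give ambiguous cytokine readings anyway, and doublet exclusion is meant to remove them. With fresh cells from healthy adults, I expect little death, and receptor blocking limits nonspecific antibody binding.

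Might unwanted cells slip through instead? Monocytes can lose some CD14 during stimulation, but an escaped monocyte would still have to pass the lymphocyte scatter, CD3 and CD8 gates. Activated T cells can also dim their CD3 and CD8, although they generally remain distinguishable with ordinary gating, and the positive control will help show any shift.

Would a bright shared channel obscure a rare vaccine response? Compensation removes average spillover but leaves photon-counting noise, which grows with the interfering signal. That noise belongs to each individual event, however. The cells that are bright in this channel are discarded, while the retained cells carry almost none of its fluorescence. Pooling the three stains therefore adds very little spread to the cytokine measurements, and the vehicle sample supplies each person's background at each visit.

I would allocate the channels just as proposed, with the dead-cell dye, CD14 and CD19 together, and one each for CD3, CD4, CD8, CD69 and the three cytokines. The cytokines would take the brightest fluorophores, CD69 an intermediate one, and the abundant lineage markers the dimmer ones. I am confident that eight colours are enough, so go ahead and book the instrument.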